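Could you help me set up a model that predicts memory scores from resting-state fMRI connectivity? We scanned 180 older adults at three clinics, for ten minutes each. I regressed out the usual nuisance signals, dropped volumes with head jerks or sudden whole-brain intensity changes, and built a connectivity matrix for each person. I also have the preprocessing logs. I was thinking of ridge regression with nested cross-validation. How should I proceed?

Before fitting anything, find out whether connectivity tracks how much data people lost. If poorer memory goes with restlessness, your model could learn scan quality, and cross-validation would reward it. Checking mean framewise displacement alone can miss this, because an average over surviving volumes leaves out the worst movements and counts none of the loss.

1. Tabulate each person's mean displacement over retained volumes, number of scrubbed volumes and proportion retained. With your equal scan lengths, the last two give the same test.
2. Within each clinic, correlate each measure with every connection across people.
3. Shuffle the measure among those people repeatedly to obtain null correlations. Aim for the observed and null densities to share over 95% of their area, for every measure.
4. If any falls short, revisit denoising, exclude corrupted scans and extreme outliers, and retest all three.

Freeze these decisions before touching the memory scores, report overlaps before and after exclusions, and then fit your ridge model. The 95% target is a convention, and meeting it does not prove that predictions are unbiased.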